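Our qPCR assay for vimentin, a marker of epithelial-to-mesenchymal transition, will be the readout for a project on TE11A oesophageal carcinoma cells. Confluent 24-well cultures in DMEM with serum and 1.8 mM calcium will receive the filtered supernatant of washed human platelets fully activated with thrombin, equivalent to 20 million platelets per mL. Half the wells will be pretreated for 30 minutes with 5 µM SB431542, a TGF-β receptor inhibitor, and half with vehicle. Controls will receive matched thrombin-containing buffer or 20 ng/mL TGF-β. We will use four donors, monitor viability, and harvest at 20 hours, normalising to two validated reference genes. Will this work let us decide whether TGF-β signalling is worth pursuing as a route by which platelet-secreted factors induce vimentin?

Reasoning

The dose is my first question. Clotting blood releases a few tens of nanograms of TGF-β per mL from roughly 250 million platelets, so 20 million should supply around 2 to 3 ng/mL. Most is latent. If 1 to 10% becomes active, the cells see roughly 25 to 250 pg/mL, or 1 to 10 pM, which overlaps the range where epithelial cells respond. The effect could be much smaller than with 20 ng/mL, but latency is part of the biology being tested, and the cells have 20 hours to activate more.

Serum brings its own TGF-β, perhaps 1 to 2 ng/mL at a typical 10%, again mostly latent. That is comparable to the platelet contribution, so the inhibitor might lower baseline vimentin. However, splitting the wells between inhibitor and vehicle lets me compare the increase over buffer under each condition. Thrombin could signal through its own receptors, but it is matched in that buffer, so its direct effect also subtracts out.

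Could the inhibitor be overwhelmed? SB431542 blocks ALK5 at around 0.1 µM in enzyme assays and below about 1 µM in cells, so 5 µM leaves a reasonable margin. It acts on the kinase, so extra ligand does not compete it away. It also blocks the activin and nodal receptors, which would matter for naming the ligand definitively, but hardly for deciding what to pursue.

Confluence and calcium favour tight epithelial contacts, which could blunt the response. Still, 20 hours is enough for transcript changes, a doubling is a full qPCR cycle against technical scatter of about 0.2 cycles, and the TGF-β control will show whether these cultures can respond. Four donors, each compared with and without inhibitor, should reveal a large, consistent reduction.

I am fairly confident that this experiment will support the decision, and I would go ahead as planned. Induction by the supernatant that shrinks substantially with SB431542, in viable cells, would make TGF-β signalling well worth pursuing.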